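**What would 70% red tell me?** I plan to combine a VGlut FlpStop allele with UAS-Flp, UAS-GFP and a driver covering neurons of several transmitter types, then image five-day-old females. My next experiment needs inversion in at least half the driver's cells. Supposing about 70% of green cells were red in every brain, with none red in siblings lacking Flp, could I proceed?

**Best answer:** You are counting an event through a signal that needs something further, and such counts miss cases. Gels for wall-cutting enzymes, for instance, can miss weak ones, probably because a cut wall must also fall apart to leave a clear band.

Here the further need is tdTomato expression from inside VGlut. That allele stays dark in cholinergic Mi1 neurons despite GAL4 and Flp, probably because a silent host gene silences its reporter. Some of your cells may well behave likewise.

But this can only lower your count, and your requirement is a minimum. Any inverted cells hiding among the dark 30% would put you further above half. So yes, you could proceed. Divide double-positive cells by green cells in each brain, and report inversion as at least 70%.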